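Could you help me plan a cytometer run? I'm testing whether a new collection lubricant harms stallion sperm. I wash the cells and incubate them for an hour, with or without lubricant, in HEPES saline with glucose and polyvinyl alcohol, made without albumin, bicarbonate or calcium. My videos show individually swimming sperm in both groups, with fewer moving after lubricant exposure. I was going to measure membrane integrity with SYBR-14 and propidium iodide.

A quick live stain would undercount intact sperm if the motile ones were sticking together and being gated out, as happens in capacitating media. That would call for a fixable dye, fixation and dispersal. Your buffer lacks the capacitating ingredients and your sperm swim separately, so go ahead as planned. Stain unfixed aliquots in the dark with identical timing, set the dead-cell boundary with a killed control, and acquire singlets. Compare the propidium-negative percentages within each ejaculate and report them beside motility. A consistent drop with lubricant indicates membrane damage.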